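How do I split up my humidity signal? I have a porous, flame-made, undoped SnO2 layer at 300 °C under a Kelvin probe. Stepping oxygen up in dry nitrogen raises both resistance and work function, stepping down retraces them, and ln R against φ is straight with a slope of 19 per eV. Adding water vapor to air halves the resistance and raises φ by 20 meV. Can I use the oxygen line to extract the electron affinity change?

Such a line arises when oxygen takes electrons from the oxide and adsorbs as ions. The added surface charge bends the bands, raising the work function and the barriers between grains together. If surface dipoles stay constant, the line converts resistance into band bending.

That conversion can fail on flame-made, undoped γ-WO3, where dry oxygen steps may give a non-monotonic relation, perhaps because oxygen adsorbs as molecules. There you would rely on the analyte's own slope at fixed oxygen. Your layer is SnO2, the classical band-bending material, and your reversible straight line is just what it should give. So yes, go ahead as usual.

Assuming the bulk is unchanged, the band bending shift is

qΔVs = ln(R/R_air)/slope = ln(0.5)/(19 per eV) ≈ −36 meV.

Subtract this from the measured work function shift:

Δχ = Δφ − qΔVs = 20 − (−36) = +56 meV.

Water therefore lowers the barrier by about 36 meV while raising the electron affinity by about 56 meV. Repeat this at each humidity, carrying the slope uncertainty and probe noise into your error bars.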